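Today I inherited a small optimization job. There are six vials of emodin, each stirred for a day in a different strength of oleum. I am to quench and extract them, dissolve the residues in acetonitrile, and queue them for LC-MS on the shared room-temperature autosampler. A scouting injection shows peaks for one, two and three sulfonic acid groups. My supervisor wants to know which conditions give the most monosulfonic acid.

A quick ranking could reward whichever vial waited longest. Sulfonation reverses after the quench, and in acetonitrile/hexane emodin's di- and trisulfonic acids collapse to one monosulfonic acid in around three hours without heat. I would have guessed that some disulfonated isomer would last, but none does. The oleum strength may therefore matter much less than the handling afterward.

I cannot assume the same rate in autosampler vials, since the solvent's role is untested. I will inject each sample immediately after its workup and record the time since quenching. Then I will stir each whole, unneutralized residue in acetonitrile/hexane at room temperature, sampling both layers and any solid at one and three hours and injecting promptly.

I need an internal standard and calibrated responses, because raw ion counts are not mole fractions. The chromatographic peak with m/z 349.00 should grow as the higher acids vanish, while rising emodin would mean overshoot. I will rank the vials by their final amounts, purify the best, and establish the substitution site by two-dimensional NMR.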